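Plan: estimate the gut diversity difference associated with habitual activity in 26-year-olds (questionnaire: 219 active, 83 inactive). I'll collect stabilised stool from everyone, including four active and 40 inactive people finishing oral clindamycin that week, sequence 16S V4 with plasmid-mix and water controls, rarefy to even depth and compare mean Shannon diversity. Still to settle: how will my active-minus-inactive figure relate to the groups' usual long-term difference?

The number that matters most here is the share of each group taking clindamycin: 40 of 83 inactive people, or 48%, against four of 219 active people, or 2%. Clindamycin strongly suppresses gut anaerobes, and the end of a course is close to when diversity is lowest. Recovery takes weeks to months, so those samples will not represent their donors' usual state.

If treatment lowers Shannon diversity by an average amount D, it adds about 0.46 × D to your active-minus-inactive difference. A rough drop of 1 to 1.5 natural-log units would add 0.5 to 0.7. Even a drop of 0.5 would add over 0.2, as much as a plausible habitual activity difference of a few tenths or less. Stabilisation, controls and rarefaction cannot remove this, because the loss has really occurred in the gut.

Could that much antibiotic exposure be part of the inactive group's normal life? Nearly half of them would have to be on treatment or recently treated at any given time, which is implausible for ordinary 26-year-olds.

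Your figure will therefore overstate the usual long-term difference in the active group's favour, probably by around half a Shannon unit, and could show an advantage where none normally exists. Base the main comparison on the 215 active and 43 inactive untreated people, after checking for other antibiotic use in recent months. Alternatively, resample the treated participants at least three to six months later, allowing that recovery may still be incomplete. Also find out why treatment clusters so strongly, since it may indicate a recruitment difference.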